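An ample energy source does not make a sufficient diet, and the difference is easily misread as a limit of the organism.

Yeast evolved in wood pulping liquor illustrate this. Given only inexpensive mineral supplements, they can acquire tolerance while failing to consume the sugar xylose. Growth probably ends too soon for xylose use to be selected. Evolution with yeast extract can yield lines that do consume it.

Similarly, mouse muscle stretched in a simple glucose and amino acid bath seems unable to raise its protein synthesis. The response appears in complete culture medium, perhaps because that is more nourishing, although the component responsible has not been identified.

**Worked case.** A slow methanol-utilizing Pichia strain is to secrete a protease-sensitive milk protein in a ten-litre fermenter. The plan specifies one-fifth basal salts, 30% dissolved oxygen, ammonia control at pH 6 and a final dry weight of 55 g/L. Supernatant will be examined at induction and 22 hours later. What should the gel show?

As in both examples, an economical medium is being trusted to sustain demanding work, so output may understate ability. The carbon feed matches the sugars, and the diluted salts match the mineral supplement or simple bath. Starting ammonium, in mM, is approximately 1.1 times the phosphoric acid minus the KOH. Here that is 1.1 × 78 − 14, or about 70 mM, the nitrogen in just 12 g/L of cells. Further ammonia arrives only in response to acidity. The gel may therefore suggest a strain that barely expresses.

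Indeed, both lanes could lack product. It is a particular feature of this system that proteolysis can set in suddenly and remove everything already secreted. Nitrogen starvation is the probable but unproven trigger, and samples a day apart can miss both accumulation and loss. Include about 5 g/L ammonium chloride before pH adjustment and inoculation, adding roughly 100 mM ammonium. Sample every few hours from the glycerol feed onward, use reducing gels, and harvest when the intact band is strongest.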